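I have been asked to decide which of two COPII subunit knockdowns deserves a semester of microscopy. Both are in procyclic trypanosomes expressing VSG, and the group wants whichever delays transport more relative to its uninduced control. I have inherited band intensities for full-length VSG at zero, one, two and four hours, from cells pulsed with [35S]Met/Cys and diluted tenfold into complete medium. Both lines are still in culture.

I should repeat the chases with cycloheximide present from the start before ranking anything, unless a pilot clears the old protocol. Such lines can go on incorporating label for half an hour after dilution, which hourly samples could hide. If one culture gains more label than another, I might choose it for an exaggerated delay. Rescaling to the highest point won't save me, because VSG is already leaving by then.

So I'll first sample both lines, induced and uninduced, at 0, 5, 10, 20 and 30 minutes, comparing no drug with 10–100 µg/mL. I need cellular VSG plus released fragment. If their sum is steady without drug, the inherited numbers stand. Otherwise, the lowest effective dose goes into everyone's prewarmed chase medium.

Three biological replicates over four hours will give me k from F(t) = exp(−kt), and I'll compare induced-to-uninduced ratios of ln(2)/k, with confidence intervals. I also want late slopes with and without drug, in case it disturbs transport. If both half-times fall well beyond four hours, I may be unable to pick a winner.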